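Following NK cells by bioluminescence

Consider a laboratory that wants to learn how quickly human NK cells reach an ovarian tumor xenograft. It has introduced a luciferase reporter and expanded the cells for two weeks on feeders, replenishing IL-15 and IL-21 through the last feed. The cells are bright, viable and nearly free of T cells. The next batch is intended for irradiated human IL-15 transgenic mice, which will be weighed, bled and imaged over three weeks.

The detail that matters is that cytokines continue through the last feed. Cells grown this way enter the animal strongly activated. Within a day or two, plasma human IFN-γ can rise and body weight can drop, usually briefly but drastically with certain donors. Irradiation worsens the weight loss. Removing T cells guards against later graft-versus-host disease, and rinsing the harvest removes medium, but neither quiets the NK cells.

Give them two to four days without cytokines first. Begin with forty-eight hours, washing the cells into RPMI with 10% serum at about a million per mL, and allow for some attrition. Stain before and after: CD69 should decline, with viability, CD16, NKp46 and NKG2D preserved. Then wash and inject ten million intravenously. Engraftment appears not to suffer in these recipients, which supply human IL-15 themselves.

The practice comes from a single laboratory, so try each donor's reporter cells in a few irradiated mice. Follow daily weights against humane endpoints, early plasma IFN-γ and three-week persistence. If weight still drops, rest for four days or change donors.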